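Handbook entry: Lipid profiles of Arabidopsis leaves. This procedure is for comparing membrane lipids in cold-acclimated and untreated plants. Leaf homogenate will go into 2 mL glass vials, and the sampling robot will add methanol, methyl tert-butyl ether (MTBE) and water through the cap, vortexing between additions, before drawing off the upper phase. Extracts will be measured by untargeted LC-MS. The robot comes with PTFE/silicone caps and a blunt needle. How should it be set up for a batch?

1. Close the vials with plain PTFE discs that have no backing. The supplied septa reseal and look inert, but repeated piercing and vortexing with MTBE makes them release intense polysiloxane contamination, despite the PTFE face. Plain discs lower these peaks more than 100-fold, whereas PTFE/red rubber lowers them only about tenfold.

2. Fit a conical side-port needle (point style 5). The blunt needle (point style 3) occasionally cores a disc, which clogs the syringe or drops debris into the sample. A narrower conical needle with a bottom port still clogs now and then. The side-port needle works consistently, although the evidence on needles is qualitative.

3. Add labeled internal standards before extraction, and hold waiting vials at 4°C. The discs do not reseal, but they are workable for quantitative extraction under these conditions.

4. Weigh a pierced vial of solvent before and after the longest wait in your batch. Ratios to internal standards can look steady while solvent evaporates, so they cannot replace the balance. If the loss matters for your measurement, first try shortening the wait, and then weigh again.

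5. Take blanks through the entire procedure, some under the supplied septa and some under plain discs. Include every puncture and vortex step, because solvent injected straight from the bottle never meets the cap. The contamination and its remedy are established for one robot using these solvents and vials, and the blanks show whether ours behaves alike.

6. Compare the polysiloxane series in the two sets, looking for peaks 74.019 Da apart. If both sets are low, the supplied septa can stay. If both are high, examine the solvents, other vials and the LC system. If the discs lower the series sharply, run the leaf samples with discs and the side-port needle.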